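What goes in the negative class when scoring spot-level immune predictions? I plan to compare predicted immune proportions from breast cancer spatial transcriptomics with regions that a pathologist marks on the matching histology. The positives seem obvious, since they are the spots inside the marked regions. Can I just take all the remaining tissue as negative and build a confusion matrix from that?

That is unsafe. In breast cancer sections, a pathologist's marks can leave out entire infiltrates, even on slides where nothing immune is marked at all. Your matrix then records correct detections as false positives.

Dense lymphocyte infiltrates are recognizable on H&E, so a blinded second look recovers real ones among those apparent errors. Pick out the unmarked spots with predictions more than 1.5 interquartile ranges above the upper quartile. Mix them with the same number of random other spots from that slide, plus marked immune spots if it has any. Give a second pathologist 100 × 100 micron H&E crops to grade 1, 2 or 3 for low, middle or high infiltration, hiding the groups, predictions and original marks.

Use a one-sided Wilcoxon rank-sum test to ask whether your candidates outscore the random spots. Compare them with the marked spots too, although a nonsignificant difference there doesn't establish equivalence. Unmarked calls can be wrong, and this comparison is informative in that case as well.

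Leave the marked regions as positives, and get the crops graded before you fill in the false positive cell.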